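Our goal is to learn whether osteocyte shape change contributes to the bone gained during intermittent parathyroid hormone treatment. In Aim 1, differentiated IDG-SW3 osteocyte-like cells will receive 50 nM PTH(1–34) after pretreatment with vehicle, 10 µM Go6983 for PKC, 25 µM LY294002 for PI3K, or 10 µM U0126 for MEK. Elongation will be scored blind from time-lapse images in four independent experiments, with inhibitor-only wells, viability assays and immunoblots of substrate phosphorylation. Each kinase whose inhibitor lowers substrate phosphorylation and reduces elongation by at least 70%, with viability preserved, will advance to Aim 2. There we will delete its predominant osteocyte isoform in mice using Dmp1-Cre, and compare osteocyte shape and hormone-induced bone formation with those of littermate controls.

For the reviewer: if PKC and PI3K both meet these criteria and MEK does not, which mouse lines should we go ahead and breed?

The advancement rule turns the effect of one compound into a commitment to one gene, and a year or more of breeding rests on that step. Much of Aim 1 is sound. Blind scoring limits observer bias, inhibitor-only wells reveal changes in baseline shape, and viability assays exclude cell death as the reason for lost elongation. The immunoblots would show that each drug inhibited its intended pathway.

They would not show that this inhibition is why elongation failed. At 25 µM, LY294002 can also inhibit mTOR, CK2 and BET bromodomain proteins. Go6983 inhibits several PKC isoforms at nanomolar concentrations in isolation, and at 10 µM it risks affecting other kinases. A living cell with reduced substrate phosphorylation and a cytoskeleton disabled through another target would meet every stated criterion. The negative MEK result argues against any pretreatment being sufficient, but says nothing about the selectivity of the other two compounds.

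Choosing the predominant isoform adds a second uncertainty. Both drugs act across kinase families, and the most abundant member need not be the one that controls shape. A mouse with no phenotype could then reflect the wrong family, the wrong isoform or compensation, leaving the central hypothesis untested. Littermate controls cannot distinguish these possibilities. Both pathways are plausible, and either could prove correct, but I am confident that these results would not yet identify a gene to delete.

I would breed neither line on this evidence. The applicants should first deplete the candidate PKC and PI3K isoforms genetically in IDG-SW3 cells and repeat the elongation assay. Depletion should be induced after differentiation, so that impaired maturation cannot mimic a lost hormone response, and any effect should be reversed by a resistant copy of the gene. They should then breed a Dmp1-Cre line only for an isoform that passes this test.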